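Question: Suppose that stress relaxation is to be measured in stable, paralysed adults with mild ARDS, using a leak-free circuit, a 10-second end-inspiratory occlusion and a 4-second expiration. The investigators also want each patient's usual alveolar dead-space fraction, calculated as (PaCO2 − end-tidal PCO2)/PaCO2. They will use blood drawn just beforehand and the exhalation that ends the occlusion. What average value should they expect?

Model answer: Gas escaping during the occlusion would be the obvious objection, but the circuit is sealed. More important, an index meant to describe ordinary operation is being taken after an unusually long wait. Any difference that depends partly on incomplete equilibration gets smaller when more time is allowed, even though the system is no healthier.

The numerator here is such a difference, probably because the pause lets gas mix, collapsed units reopen and alveolar PCO2 climb towards the venous level. The fraction will come out too small, making injured lungs look efficient.

How small is an empirical matter. On limited evidence, a 10-second hold with a 4-second expiration removes essentially all of the mean gap in non-severe ARDS, so that gap cannot be treated as fixed dilution by dead space. The first exhalation exceeds PaCO2 by 1–2 mm Hg, with a standard deviation of about 3. At a PaCO2 of 45, the expected fraction is thus around −0.03, whereas a typical ordinary gap of 11 gives 0.24. The investigators should calculate their index from undisturbed breaths before the occlusion, and use the post-occlusion reading only as an estimate of PaCO2.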